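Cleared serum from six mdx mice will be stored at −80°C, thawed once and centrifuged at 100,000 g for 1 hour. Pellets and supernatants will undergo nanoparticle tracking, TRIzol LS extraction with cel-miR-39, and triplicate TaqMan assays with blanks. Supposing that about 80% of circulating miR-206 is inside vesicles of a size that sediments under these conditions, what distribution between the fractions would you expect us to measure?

Ultracentrifugation separates microRNA according to what carries it. Vesicles of sufficient size collect in the pellet, while most small protein complexes and lipoproteins stay in the supernatant. TRIzol LS releases RNA from either form, and cel-miR-39 corrects for differences in extraction recovery.

Could freezing rupture the vesicles and shift miR-206 into the supernatant? To reverse the result, it would have to release more than about three-eighths of the vesicular cargo in a form that survives serum RNases. Small vesicles in protein-rich serum generally tolerate storage at −80°C and a single thaw well, so damage on that scale is unlikely. Even a 10% loss of cargo would leave over 70% of the signal in the pellet.

You should therefore measure roughly 80% of miR-206 in the pellet and 20% in the supernatant, perhaps slightly less in the pellet after handling losses. Once each measurement is scaled to its whole fraction, that is about fourfold enrichment, or two PCR cycles. Nanoparticle tracking should show vesicle-sized particles in the pellet, although it will also count lipoproteins in the supernatant.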